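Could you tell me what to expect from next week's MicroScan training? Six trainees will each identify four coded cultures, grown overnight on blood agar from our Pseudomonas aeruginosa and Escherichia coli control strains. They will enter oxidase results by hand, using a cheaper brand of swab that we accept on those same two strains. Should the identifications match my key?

A change of brand makes me pause, because supposedly equivalent materials can differ in ways that an acceptance test misses. Plasmid DNA can pass an endotoxin test and still slow mouse tumours, probably through an undetected contaminant. Oxidase products can likewise pass their controls yet disagree on Stenotrophomonas maltophilia, where a positive entry alone can make MicroScan name another non-fermenter.

That requires a borderline organism which the controls don't represent. Your unknowns are the control strains themselves, one strongly positive and one plainly negative, so acceptance covers everything the trainees will meet.

Expect the identifications to match. Use the cheaper swabs, read them at the stated time, and enter the results as seen.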